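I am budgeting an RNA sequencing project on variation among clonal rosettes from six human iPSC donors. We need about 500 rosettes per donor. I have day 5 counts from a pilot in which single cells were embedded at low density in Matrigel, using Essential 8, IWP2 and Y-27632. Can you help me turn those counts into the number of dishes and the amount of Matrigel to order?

Repeat the pilot with albumin before ordering. Essential 8 has none, and Y-27632 by itself does not prevent heavy losses among isolated, embedded cells. Your present counts may therefore inflate the budget, and you would be sequencing only the clones that survived a harsh start.

Make the seeding medium with 1% (w/v) serum albumin, 10 µM Y-27632 and 2 µM IWP2, and use it both to suspend the cells and to cover the set gel. You can substitute 10% CloneR for the albumin and Y-27632, with comparable survival expected. Seed 3,000 cells per dish in 100 µL medium plus 100 µL Matrigel, and drop the albumin or CloneR the next day.

This does not work equally well in every lab, so measure it for each donor, with triplicate dishes of your original medium, albumin without inhibitor, the combination, and CloneR.

Then divide 500 by the mean number of usable day 5 rosettes per dish in the chosen medium, and round up. Order 100 µL Matrigel per dish, plus a margin for picking losses, and treat all donors identically.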